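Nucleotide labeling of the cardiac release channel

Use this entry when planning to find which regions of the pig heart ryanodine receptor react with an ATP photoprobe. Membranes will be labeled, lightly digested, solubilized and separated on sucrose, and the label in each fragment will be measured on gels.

1. Reserve some solubilized digest, because losses are judged against it.
2. Keep every fraction and the pellet. Nicked rabbit skeletal RyR1 sediments normally despite shedding most of one heavily labeled fragment, and the cardiac channel might too.
3. Run proportional loads of input, peak, pooled remainder and pellet beside counterparts labeled with excess ATP, to expose specific label missing from the peak.
4. Trace depleted bands to individual fractions and sequence their N-termini, since other proteins also bind ATP.
5. Quantify each channel fragment wherever it lies, so its region receives full credit.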